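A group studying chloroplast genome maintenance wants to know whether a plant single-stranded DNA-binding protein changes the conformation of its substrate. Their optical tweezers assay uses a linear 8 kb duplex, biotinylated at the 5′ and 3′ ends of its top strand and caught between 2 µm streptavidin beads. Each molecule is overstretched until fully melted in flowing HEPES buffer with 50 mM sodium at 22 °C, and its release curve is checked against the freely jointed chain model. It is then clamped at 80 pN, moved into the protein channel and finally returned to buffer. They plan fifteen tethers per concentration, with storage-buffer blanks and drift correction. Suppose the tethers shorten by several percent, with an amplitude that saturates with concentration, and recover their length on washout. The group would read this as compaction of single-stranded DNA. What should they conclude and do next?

Saturable, reversible shortening would be good evidence of binding, and the obvious artifacts fit poorly. The unanchored strand should wash away after melting, leaving little to reanneal, and the release curve checks for this. Hairpins are unlikely to form at 80 pN, while blanks and drift correction cover buffer and instrument effects. Protein depletion by a single tether in a flowing channel is negligible.

The difficulty is that the protein must work against the clamp. At 80 pN, each nanometer of shortening costs about twenty times the thermal energy, so wrapping or looping that takes up several nanometers should be strongly suppressed. A change of several percent, however, is only about 0.02 nm per nucleotide, costing roughly 0.4 times the thermal energy per nucleotide, which ordinary binding could supply. Bare DNA at this force is already drawn out to around 0.57 nm per nucleotide, so a protein that merely holds the backbone at a slightly closer spacing would shorten it.

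At much lower force the comparison could reverse. Bare single-stranded DNA coils up readily, and the same protein coat could stiffen it and make it longer. Alternatively, low force might permit wrapping and reveal far greater shortening. Measurements at 80 pN cannot tell which will happen, however many tethers are collected, so calling the effect compaction risks getting its direction wrong for relaxed DNA.

The supported conclusion is that the protein binds reversibly and reduces the extension of highly stretched DNA. Next, the group should measure the same tethers bare and in saturating protein at forces stepped from about 2 to 80 pN, letting extension settle at each step. Curves that cross would favor a constrained or stiffened backbone, although hairpin removal can also lengthen tethers below roughly 10 pN. Compaction becomes the right description if the coated strand remains shorter at low force.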